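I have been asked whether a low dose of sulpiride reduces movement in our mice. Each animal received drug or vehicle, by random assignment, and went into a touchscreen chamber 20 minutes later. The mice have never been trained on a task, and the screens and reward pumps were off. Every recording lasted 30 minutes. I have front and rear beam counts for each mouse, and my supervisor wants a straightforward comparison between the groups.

Before starting, I ask whether this measure could hide a loss of movement. That happens when movement is judged from heavily practised, cued actions, such as working for a reward or collecting it. Those can survive weak dopamine blockade while spontaneous activity drops, so normal breakpoints and latencies can be falsely reassuring.

These mice have learned no task and had nothing to respond to. Their beam counts already measure spontaneous movement, and there is no trained performance to mislead me. The ordinary comparison is the right one.

I will plot each animal's counts, then estimate the difference between drug and vehicle at each beam, with a confidence interval. Welch's t-test will do if the distributions look reasonable. Since all recordings lasted equally long, converting counts to rates would change only the units.

If counts are clearly lower after sulpiride, I will report reduced activity at this dose and delay. If they are similar, I will report no detectable reduction and state how large a decrease the interval still allows.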